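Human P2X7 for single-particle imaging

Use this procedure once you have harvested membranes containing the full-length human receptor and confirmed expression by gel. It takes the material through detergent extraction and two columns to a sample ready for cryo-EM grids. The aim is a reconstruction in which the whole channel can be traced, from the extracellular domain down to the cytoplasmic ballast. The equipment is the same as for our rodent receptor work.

1. Homogenize in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol so that detergent reaches the membranes evenly.
2. **Extract in 40 mM dodecyl maltoside (DDM) with 17 mM cholesteryl hemisuccinate (CHS).** This step matters most. The 8 mM CHS used for rodents can leave the human cytoplasmic domains invisible, even though the rest reconstructs well. Per 50 mL, use 1.02 g DDM and 517 mg CHS Tris salt. Sonicate your own stock, because standard premixes are too poor in sterol.
3. Mix for 90 minutes, then remove insoluble material at 186,000 × g for one hour, all at 4 °C.
4. Affinity-purify in Tris-buffered saline, 5% glycerol, 1 mM DDM and 0.2 mM CHS, since only extraction needs the increase.
5. Remove aggregates by size exclusion in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM.
6. Classify early particles in 3D, because 17 mM has not been optimized. If many lack cytoplasmic density despite intact protein, return to step 2.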